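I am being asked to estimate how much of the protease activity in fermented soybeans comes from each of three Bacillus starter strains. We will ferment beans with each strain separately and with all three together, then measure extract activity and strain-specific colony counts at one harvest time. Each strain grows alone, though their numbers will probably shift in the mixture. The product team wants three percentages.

My percentages will only be as good as the contribution I assign to each strain. Multiplying activity per cell by mixed counts is tempting, but for Bacillus and Paenibacillus amylase it predicts totals much worse than adding monoculture rates, since activity mostly stops rising with counts. Starch products might dampen amylase expression, or endpoint colonies might be a poor guide to the biomass responsible.

Protease on beans needs its own check. I'll grow the main producer alone in triplicate to its solo density, its mixed density and one between, keeping beans and harvest time fixed. Roughly constant activity per cell would justify scaling that strain, and I'd check the others before scaling them.

Otherwise, I'll start with A1 + A2 + A3, the unweighted monoculture activities, and test that total on a few mixed batches. Strain 1's provisional share would be A1/(A1 + A2 + A3). A matching total could still hide offsetting changes, so I'll call these estimates.

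I'll supply percentages if the total holds up, and report the measured activities alone if it fails.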